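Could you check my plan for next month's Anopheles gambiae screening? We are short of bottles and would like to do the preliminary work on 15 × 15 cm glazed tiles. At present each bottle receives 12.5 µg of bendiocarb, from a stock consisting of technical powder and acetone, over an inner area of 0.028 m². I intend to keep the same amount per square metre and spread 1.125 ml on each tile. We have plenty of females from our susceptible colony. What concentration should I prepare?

Prepare about 0.0089 mg/ml and go ahead as planned. Scaling by area fails badly for insecticides that need the adjuvant MERO, such as clothianidin and flupyradifurone, which can be roughly 10 to 200 times weaker on tiles. Your stock contains only bendiocarb and acetone, and that combination performs similarly in both formats at equal surface doses. You have no adjuvant level to settle and no reason to search across orders of magnitude.

Your bottle dose is 0.0125 mg divided by 0.028 m², or 0.446 mg/m². A tile covers 0.0225 m², so it needs about 10 µg, which you will deliver in 1.125 ml.

Coat the tiles evenly, prepare acetone blanks, and keep drying, exposure and scoring times the same from run to run. Include your susceptible females as you normally would, and check that they die on treated tiles and survive on blanks. Save a few bottles to run alongside the field samples, since tile doses have not been validated and any formal resistance report should use the standard assay.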